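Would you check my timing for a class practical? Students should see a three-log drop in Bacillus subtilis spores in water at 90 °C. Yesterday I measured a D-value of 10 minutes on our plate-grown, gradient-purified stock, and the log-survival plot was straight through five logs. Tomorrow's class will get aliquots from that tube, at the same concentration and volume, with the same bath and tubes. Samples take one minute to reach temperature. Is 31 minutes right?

Multiply the D-value by the required logs and add the warm-up, just as you have done. That gives 3 × 10 + 1 = 31 minutes, and it is the right approach here.

Reusing a D-value becomes unreliable when it was measured on purified spores and is applied to lightly washed ones. The cruder material survives wet heat longer, particularly when grown on plates, even if it comes from the same harvest. Your students will draw from the very tube you measured, so there is no difference in purity to account for. Your plot is also straight beyond the reduction you need, which makes the multiplication valid.

Keep the stock cold overnight and mix it before dispensing. Have each group retain an unheated sample, immerse the test tube for 31 minutes once the bath reads 90 °C, and chill it promptly. They should plate dilutions of both samples and calculate log10(heated count/unheated count), expecting about −3 with ordinary counting scatter. You can go ahead without any extra preparation or a new survival curve.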